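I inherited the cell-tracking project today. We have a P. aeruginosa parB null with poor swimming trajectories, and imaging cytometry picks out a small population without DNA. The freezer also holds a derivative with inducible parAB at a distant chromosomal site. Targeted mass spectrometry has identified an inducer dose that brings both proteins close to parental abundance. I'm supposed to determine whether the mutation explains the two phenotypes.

I'm tempted to let that dose decide it, but mass spectrometry still averages over cells. Normal-looking ParA and ParB can coexist with failed segregation and motility. That is known narrowly, from single-crossover integration, so our construct might work. Its failure, though, would settle nothing.

My primary test will be exchanging the null for wild-type sequence at its own site. I'll counterselect with sacB, verify clean replacement by PCR and sequencing, and run every strain through both instruments under matching conditions. If repair restores both traits, I can attribute them to that region.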